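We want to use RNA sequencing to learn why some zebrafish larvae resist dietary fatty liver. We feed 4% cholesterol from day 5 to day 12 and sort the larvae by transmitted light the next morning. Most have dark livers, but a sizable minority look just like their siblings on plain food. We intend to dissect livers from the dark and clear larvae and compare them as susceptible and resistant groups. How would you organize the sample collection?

First establish that your clear larvae really are resistant, by sorting after about 48 hours without food. Liver opacity is still developing the morning after the last meal, when roughly a quarter of responders can look normal. Your resistant pool could consist mostly of fish that would have darkened a day later.

1. Raise a new clutch on your 4% by weight diet, feeding twice daily. Give sibling controls the same preparation without added cholesterol.
2. Serve the final meal at 08:00 on day 12, and transfer everyone to clean, food-free water at 10:00. Feed nothing further.
3. House a subset from each diet singly and image them at 0, 24 and 48 hours. This shows whether your early clear larvae change category. It also checks which time best separates the diets in your stock, since support for the exact interval is limited.
4. At 10:00 on day 14, anesthetize and image the main groups with constant illumination, exposure and white balance.
5. Record a visual score and the ratio of mean liver gray value to mean adjacent muscle gray value. Lower values indicate greater opacity.
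6. Verify that the fasted controls are clear, because extended starvation can produce steatosis by itself. Use Oil Red O on spare dark and clear larvae to check that appearance reflects lipid.
7. Only then assign larvae to sequencing pools, collecting all groups after the same fast and replicating across clutches.

Be prepared for very few clear larvae to remain. In that case, you may have no resistant class to sequence, and comparing the two diets may be a better use of the budget. Richer food is no substitute for the second day, and a third has no established benefit.

Describe the phenotype as fasting-associated steatosis at 48 hours, and remember that the expression profiles will come from fasted animals. Opacity alone is not evidence of inflammation or fibrosis.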